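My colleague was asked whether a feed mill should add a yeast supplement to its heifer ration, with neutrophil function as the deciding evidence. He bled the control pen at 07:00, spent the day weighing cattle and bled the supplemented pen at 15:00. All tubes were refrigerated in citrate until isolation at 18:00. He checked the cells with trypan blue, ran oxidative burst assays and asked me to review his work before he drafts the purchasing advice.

Pooling a day's chilled tubes for one evening run is common, but it assumes that neutrophils keep, and they do not. His control blood waited eleven hours and his supplemented blood three. Burst weakens from about six hours, and around a third of cells can be apoptotic by twelve, whether in citrate or EDTA. Storage alone could therefore make a useless supplement look effective. Trypan blue offers little reassurance, because early apoptotic cells still exclude it.

No statistical adjustment can separate diet from delay here, so I recommend sampling again before advising the mill.

He should alternate animals from both pens at a fixed time after feeding and begin isolation within three hours of the first draw. Subtracting packing, driving, handover and a buffer from those three hours gives his time for bleeding. A courier can deliver while he weighs cattle. He should record each delay and report viability as the share of all neutrophils negative for both annexin V and propidium iodide.

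Three hours is a thinly supported working limit, so he should first compare duplicate tubes processed at once and after his longest wait.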